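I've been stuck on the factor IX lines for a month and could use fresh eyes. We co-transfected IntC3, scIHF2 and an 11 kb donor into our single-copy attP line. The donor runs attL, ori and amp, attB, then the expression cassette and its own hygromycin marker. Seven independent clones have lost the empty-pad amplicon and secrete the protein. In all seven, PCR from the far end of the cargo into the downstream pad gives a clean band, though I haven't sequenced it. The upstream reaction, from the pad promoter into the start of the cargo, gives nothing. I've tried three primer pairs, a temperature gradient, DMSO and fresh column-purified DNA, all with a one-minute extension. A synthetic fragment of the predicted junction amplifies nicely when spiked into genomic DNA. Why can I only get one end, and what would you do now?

My best bet is that the donor integrated through its attL. Given both sites, IntC3 tends to join genomic attP to attL rather than attB, inserting the whole plasmid. That would give pad promoter, attP, ori and amp, unused attB, cargo, attL, then downstream pad. The downstream junction looks as predicted, but the upstream product gains roughly 2 to 3 kb of backbone, too much for a one-minute extension. Your spike-in only shows that the short version would amplify.

The preference may not hold at every pad, so I'd check all seven this way:

- Pair the pad promoter primer with a backbone primer close to the donor's attL and facing it. A short product is the quickest confirmation. Use parental DNA mixed with donor as the negative control.
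- Repeat the original PCR with a long-range polymerase and a six-minute extension.
- Sequence both junctions, since the downstream one is attL by either route.

If the backbone is there, the clones may be fine for producing factor IX. If it must go, I'd retarget with loxP or FRT sites flanking it in the same orientation, then excise with Cre or Flp. Subclone and screen for the shortened junction, amp loss and retained cargo. Re-expressing IntC3 and scIHF2 in your current clones is a gamble, because attP can pair with attL and excise the cargo too, so keep hygromycin on if you try it.

If both PCRs fail, suspect a tandem insertion or a deletion removing the pad primer site. Measure cargo and amp copies by ddPCR, then use targeted long-read sequencing if needed.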